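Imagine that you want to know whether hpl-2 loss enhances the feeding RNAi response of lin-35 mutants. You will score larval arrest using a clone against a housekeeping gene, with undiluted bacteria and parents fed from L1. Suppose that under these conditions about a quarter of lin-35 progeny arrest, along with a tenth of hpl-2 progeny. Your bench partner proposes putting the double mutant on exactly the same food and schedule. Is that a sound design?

Yes, it is. Think about when an enhancement test needs a weaker assay. It needs one when a single mutant already arrests almost completely, as lin-35 does on undiluted cel-1, because the double then has no way to score higher. For that case, you would use two parts cel-1 culture to one part vector together with just 24 hours of adult feeding. You would accept about 5% arrest in lin-35, knowing that roughly half of the doubles with hpl-2 still arrest.

Now look at our numbers. The more sensitive single mutant is at a quarter, so three quarters of the scale is free to show an increase. This clone already leaves both singles well below saturation. Diluting it or shortening the feed would solve nothing, and could cost you the signal you have.

So follow your partner's plan. Run wild type, both singles and the double side by side on undiluted food from L1, with replicate plates and a vector control for each genotype. Score when each control reaches adulthood, and ask whether the double clearly exceeds both singles.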